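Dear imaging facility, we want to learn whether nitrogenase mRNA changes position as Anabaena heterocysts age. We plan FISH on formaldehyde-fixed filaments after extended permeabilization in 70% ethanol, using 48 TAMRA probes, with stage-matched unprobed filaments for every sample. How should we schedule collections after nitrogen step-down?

Pigment fluorescence is the usual worry, but your unprobed filaments cover that. We would look instead at the covering these cells build during your experiment. Whatever a reagent cannot reach gets reported as missing. In proteomics, cool overnight digestion of protein clumped on beads identifies fewer proteins than a hot protocol, possibly because the clumps stay closed to the enzyme.

Your probes face the heterocyst envelope, which probably resists permeabilization when new. You could conclude that the message vanishes, or that older cells cannot be imaged.

As it happens, the blindness is temporary. Expect cells to be readable until about 20 hours (when nitrogenase mRNA, which is induced late, may only just be appearing), blank at 24, and readable again as mature heterocysts at 48. Collect at all three times, and pilot the interval, since strains may differ. Test blank cells with a ribosomal RNA probe. Don't assume that late positives are new proheterocysts: identify mature cells by their thick envelopes in brightfield, and report the fraction labeled.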